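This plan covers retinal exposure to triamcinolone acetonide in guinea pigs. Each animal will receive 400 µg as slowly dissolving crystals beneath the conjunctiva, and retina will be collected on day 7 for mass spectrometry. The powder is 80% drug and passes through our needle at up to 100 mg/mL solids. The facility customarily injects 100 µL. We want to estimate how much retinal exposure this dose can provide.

The primary group will receive the smallest reproducible volume. This is dose divided by the product of loading fraction and maximum solids concentration: 0.4 mg/(0.8 × 100 mg/mL) = 5 µL.

Using only 100 µL could understate achievable exposure several times over. A broad bleb covers more sclera, but it may also lose more drug to conjunctival blood vessels and lymphatics. Evidence for the small-volume advantage is limited and its mechanism untested, so we will keep a 100 µL comparator containing identical drug and excipient masses, with extra saline alone.

Both injections will be posterior. We will assay needle output beforehand, record reflux, and set the quantification limit low enough for the comparator.

Animals per group, for 80% power at two-sided 5% significance, are about 1 + 16(s/ln R)². Assuming a natural-log standard deviation s of 0.8 and a fold difference R of 3 gives ten. We will compare log concentrations and report each geometric mean and their ratio, with confidence intervals. Conclusions will apply to day 7 only.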